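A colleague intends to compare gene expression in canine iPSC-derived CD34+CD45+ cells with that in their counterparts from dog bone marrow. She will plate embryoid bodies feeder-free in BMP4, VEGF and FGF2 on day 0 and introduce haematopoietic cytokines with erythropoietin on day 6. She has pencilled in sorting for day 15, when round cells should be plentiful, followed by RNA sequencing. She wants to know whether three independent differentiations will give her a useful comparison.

The sort falls nine days after the switch to erythropoietin-containing medium, and that matters more than the replicate number. Under this protocol, CD34+CD45+ cells appear mainly on days 6–7 and are undetectable by day 9. Round cells go on accumulating but become almost wholly erythroid, so a crowded day 15 well could leave her with nothing to sequence from her gate.

She should sort on day 7 and add wells if she needs more RNA. A reasonable starting approach is to save floating cells at the medium change, pool them with the dissociated adherent layer at harvest, and sort live double-positive cells. Recovery after sorting is not established, so a trial sort should set the scale.

The timing apparently rests on one efficient line. She can check hers by counting viable double-positive cells in replicate wells daily on days 5–9 and on day 15, using canine-reactive antibodies, a viability dye and isotype controls. Book all three sorts for day 7, and move them only if those counts support another day.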